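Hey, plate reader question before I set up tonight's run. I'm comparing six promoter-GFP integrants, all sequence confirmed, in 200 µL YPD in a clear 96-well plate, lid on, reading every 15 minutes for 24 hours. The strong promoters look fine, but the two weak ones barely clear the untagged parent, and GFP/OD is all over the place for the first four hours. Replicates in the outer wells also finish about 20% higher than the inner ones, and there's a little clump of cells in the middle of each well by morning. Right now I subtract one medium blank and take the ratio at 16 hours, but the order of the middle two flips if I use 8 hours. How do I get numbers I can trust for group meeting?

Switch tonight's run to synthetic complete medium, ideally without riboflavin and folic acid. YPD fluoresces strongly in the GFP channel, which is probably burying your weak promoters. Use a black, clear-bottom plate if you have one, and wash the precultures before diluting to OD 0.1.

The edge effect is most likely evaporation, so fill the perimeter with water and scatter replicates across the inner 60 wells. Include three independent cultures per strain, the parent and several blanks. The clumps are settled cells, which distort both readings. Use 150 µL with vigorous double-orbital or linear shaking between reads, and fix the gain so your strongest strain won't saturate.

The early noise comes from dividing by nearly zero OD, so drop those points. Subtract the mean blank at each time, plot GFP against OD, and fit the slope over the same exponential-phase OD range for every strain. Subtract the parent's slope and show each replicate. Try this on your existing inner wells too.

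The middle two may really swap, since 8 and 16 hours can fall on either side of glucose exhaustion. Report those phases separately, and call the pair similar if the replicates overlap. If the weak two still barely clear the parent, measure mid-log cells by flow cytometry.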